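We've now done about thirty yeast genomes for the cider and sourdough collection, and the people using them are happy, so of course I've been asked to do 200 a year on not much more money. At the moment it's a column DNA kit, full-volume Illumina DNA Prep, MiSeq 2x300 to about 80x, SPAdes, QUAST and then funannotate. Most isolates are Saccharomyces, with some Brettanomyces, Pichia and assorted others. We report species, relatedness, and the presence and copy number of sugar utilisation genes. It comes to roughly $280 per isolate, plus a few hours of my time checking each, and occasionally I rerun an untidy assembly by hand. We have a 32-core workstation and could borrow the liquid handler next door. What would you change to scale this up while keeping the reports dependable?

Leave the MiSeq first, as it is probably your biggest cost.

1. Outsource NovaSeq 2x150 at 50 to 80x, in batches of 48 to 96 with unique dual indexes.
2. Put bead extractions and quarter-volume libraries on the liquid handler. Under $100 per isolate is plausible, but get quotes.
3. Report from reads, using sourmash or sppIDer for species and hybrids, SNPs for relatedness, and normalised depth for copy number. Assemblies collapse MAL repeats, and your untidy ones are probably heterozygous, polyploid or hybrid.
4. Keep SPAdes for genes missing from references, and funannotate for unusual species.
5. Automate in Nextflow, reviewing only flags for low coverage, contamination or odd allele balance.

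Validate on a dozen previous isolates, including awkward ones, and put a known strain and a blank on every plate.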